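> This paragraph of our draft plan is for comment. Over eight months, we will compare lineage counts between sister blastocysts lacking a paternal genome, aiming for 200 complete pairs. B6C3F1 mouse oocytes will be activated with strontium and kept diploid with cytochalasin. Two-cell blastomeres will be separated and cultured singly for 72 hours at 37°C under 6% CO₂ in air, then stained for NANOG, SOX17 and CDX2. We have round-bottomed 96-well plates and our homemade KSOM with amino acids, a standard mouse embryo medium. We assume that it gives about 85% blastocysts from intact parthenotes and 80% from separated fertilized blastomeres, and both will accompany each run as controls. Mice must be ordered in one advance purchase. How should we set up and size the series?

The tempting calculation is to multiply 85% by 80%, giving 68% per blastomere and about 46% complete pairs if sisters behave independently. That suggests splitting roughly 435 embryos. But look at where those rates come from. One describes embryos with all their cytoplasm, and the other describes halves with a paternal genome. Your experimental embryos have neither advantage.

Would that matter in this medium? KSOM is a simple formulation optimised on intact fertilized embryos. I know that parthenotes tend to have fewer cells and more cell death, and that atmospheric oxygen adds stress. A half embryo cultured alone also has fewer cells with which to cavitate and little help from secreted factors. Each handicap might be tolerable separately while the combination fails, and both controls would still look healthy. Since you need both sisters, the loss is roughly squared. At 30% per blastomere, you would need about 2,200 embryos, and the surviving pairs would be a selected minority.

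I am less worried about the other candidates. Cytochalasin deals with haploidy, and round wells suit zona-free cells while preserving sister identity. A bad homemade batch would show in your controls. Seventy-two hours from the two-cell stage should be long enough for all three markers, provided development is reasonably normal.

So the unknown is whether this medium supports separated parthenogenetic blastomeres. I cannot say that it will fail, but the risk is substantial, and the single purchase makes a wrong guess hard to repair.

I would hold the order and run a pilot using a few females from existing stock or a colleague. Across two activation days, put about 40 split parthenotes into your KSOM and 40 into a richer medium, such as supplemented alpha-MEM, keeping sisters in the same medium and including your planned controls. Count complete pairs with scorable staining. Then fix the better medium and size the purchase from the lower confidence limit of scorable pairs per donor, adding control animals. If no pilot is possible beforehand, do not promise 200 pairs from these assumptions.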